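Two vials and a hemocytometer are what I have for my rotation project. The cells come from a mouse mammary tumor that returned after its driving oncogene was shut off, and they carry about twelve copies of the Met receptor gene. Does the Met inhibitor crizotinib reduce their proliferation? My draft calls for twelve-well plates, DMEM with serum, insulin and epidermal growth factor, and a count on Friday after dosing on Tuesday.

My draft assumes that twelve copies will keep Met active unaided. In one amplified line from this kind of mouse recurrence, however, proliferation requires Met's ligand, hepatocyte growth factor (HGF), even with all my supplements present. Crizotinib suppresses the growth that HGF produces there. If mine behave alike, Friday's counts could match just because nothing divided. Not every lab gets the same result, so I'll use the plate to find out.

Twelve wells give me four triplicates: solvent, 500 nM crizotinib, solvent with 250 ng/mL HGF, and crizotinib with HGF. I'll wash off any old HGF before seeding and count a spare plate on Tuesday. Each well's doublings will be log2(Friday count/Tuesday count).

I'll read the solvent wells first, then compare each drug group with its own medium's control. No growth in either solvent group means the culture needs fixing. Equal growth means I can skip HGF, while a partial boost means testing both ways. If only the supplemented cells grow, HGF stays, and I'll take my answer about crizotinib from those wells.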